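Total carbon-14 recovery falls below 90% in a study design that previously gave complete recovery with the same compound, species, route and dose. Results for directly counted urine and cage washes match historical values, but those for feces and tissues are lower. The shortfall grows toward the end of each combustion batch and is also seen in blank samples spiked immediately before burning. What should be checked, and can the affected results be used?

The fault is almost certainly in the oxidizer step, most likely declining carbon dioxide trapping or a leak or restriction that develops during the run. Freshly spiked blanks never pass through the animal or storage, so those are cleared. Stop burning study samples and check the following.

1. Separate loss from counting error. At the start and end of a test batch, compare a burned spike with a blank spiked after burning. If only the burned spike is low, label is being lost. If both are low, check quench correction, phase separation and cocktail delivery.

2. Measure absorbent delivery early and late, because a faltering pump reduces trapping capacity. Prime or service it, use fresh absorbent and confirm that the volume suits the sample's carbon load.

3. Leak-test and check gas flow both cold and after a run. Replace worn seals and clear soot or condensate from the lines.

4. Look for incomplete combustion. Check oxygen supply, plus catalyst and furnace temperature where applicable, and try smaller samples or longer burns. Counts in a blank following a spike indicate holdup and carryover.

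After repair, demonstrate about 95 to 105% recovery throughout a full-length batch with realistic matrix loads, since a few clean standards can miss this fault. Thereafter, bracket every ten or so samples with standards.

The urine and cage wash results stand, as do combustion results bracketed by passing standards. Reanalyze the rest from retained homogenates, using solubilization or another oxidizer if necessary. The animal phase should not need repeating.

Do not apply one average correction factor, because the loss depends on run position. Where no material remains, a position-specific correction is defensible only if enough standards define the drift, and the values should be flagged as estimates. Otherwise, report them as minimum values. Document the original and repeat results, and review other batches run since the last satisfactory end-of-run check.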